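How can an overlap beat chance and still mislead? I've been reading about two kinds of membrane pit that naturally sit side by side. A protein on one blurs into the other, even at super-resolution. Randomising positions misses the error because it destroys that adjacency, so the neighbour needs its own label. Generally, whatever a method cannot resolve from its target gets credited to the target.

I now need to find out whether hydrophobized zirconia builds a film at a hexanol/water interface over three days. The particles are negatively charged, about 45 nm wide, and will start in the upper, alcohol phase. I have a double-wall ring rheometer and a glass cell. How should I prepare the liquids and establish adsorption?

The ring cannot resolve an adsorbed layer from a deposit just above it. Sediment would be my neighbouring pit, lending stiffness to a film that might not exist. Negative silica in octanol can settle despite interfacial repulsion and give a modulus that keeps growing, probably because dissolved water destabilizes it. Hexanol absorbs water too, though for zirconia I have only a suspicion.

I won't presaturate by habit, since that might encourage settling. I'll observe the neighbour directly, following haze and supernatant concentration for three days in dry, partly wet and saturated hexanol, and dry hexanol over water, in glass at matching depth. If water matters, I'll start dry and stop before appreciable deposition. Pendant drop tension against a particle-free blank will be my separate test of adsorption.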